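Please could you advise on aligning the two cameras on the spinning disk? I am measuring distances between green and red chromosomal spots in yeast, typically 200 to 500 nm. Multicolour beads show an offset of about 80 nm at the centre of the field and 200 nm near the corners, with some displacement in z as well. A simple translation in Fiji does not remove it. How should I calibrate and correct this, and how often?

Use a 3D bead calibration to fit an affine transform, and apply it to your spot coordinates. An offset that grows towards the corners usually means a magnification or rotation difference, which translation cannot remove.

1. Let the system warm up for an hour. If the beads show obvious rotation or a focus difference between cameras, ask the facility to adjust the mounts first.
2. Mount sparse 100 or 200 nm TetraSpeck beads in your imaging medium on a #1.5 coverslip. Use the same objective, dichroic, filters, binning and temperature as for the yeast.
3. Acquire two-colour stacks at 100 to 200 nm steps, moving the stage until you have a few hundred beads covering the field, including the corners.
4. Localise each bead in both channels by 3D Gaussian fitting, excluding clumps and saturated spots. Fit an affine map from red to green in xy, and fit the z offset as a tilted plane.
5. Test on beads left out of the fit. Aim for residuals below 20 nm laterally and about 50 nm axially. If they show a spatial pattern, use a second-order polynomial or restrict measurements to the central field.
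6. Localise your yeast spots in the raw images and correct the coordinates, which avoids interpolation errors. For corrected images, Fiji's Descriptor-based registration plugin or the standalone Chromagnon program works well.

Take bead stacks every session, and again after anyone touches the cameras or dichroic. Repeat at the end of the first few sessions to see how much the alignment drifts.

The most useful extra control is a strain with one locus labelled in both colours, since beads on glass miss aberrations inside cells. Subtract its mean signed offset in each axis, and treat the remaining scatter as your resolution floor. That scatter inflates short distances, especially in z, so report 2D distances if axial precision is poor. In live cells, trigger both cameras simultaneously so that movement doesn't add apparent separation.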